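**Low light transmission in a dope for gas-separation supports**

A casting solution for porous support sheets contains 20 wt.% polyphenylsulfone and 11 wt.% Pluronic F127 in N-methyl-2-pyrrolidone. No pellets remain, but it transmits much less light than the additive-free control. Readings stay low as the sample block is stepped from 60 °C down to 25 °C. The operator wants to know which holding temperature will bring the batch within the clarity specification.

**Likely cause.** The liquid has separated into two phases, and every temperature tested lies inside the two-phase region. Heat promotes separation in this system, and adding more F127 lowers the temperature at which it begins. At this polymer concentration, 10–15 wt.% F127 gives two phases all the way from 20 °C to roughly 200 °C. Searching for a warm clearing point therefore fails, and the haze need not indicate moisture.

**Remedy.** Clear the batch in the cold, and afterward allow it to get no warmer than the room. It separates again slowly enough to be cast.

1. Complete the hot work. This means about 5 hours of vigorous stirring at 120 °C, followed by about 12 hours of degassing at 60 °C in a closed flask.
2. Bring the batch to ambient temperature and gently stir in any separate layer. It will still look cloudy.
3. Seal it and hold it at about −16 °C, initially overnight. Keep it even if it sets to a gel.
4. Stand it on the bench until it reaches 20–25 °C, probably a few hours. Leave the seal on to exclude condensation, and use no heat.
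5. Repeat the transmission reading, and check for smooth flow without layers or gel pieces. If it is hazy, extend the cold hold before changing the recipe.
6. Cast the supports promptly with a room-temperature plate and knife. Take periodic readings on a retained sample to find the usable period.

**Prevention.** Do not reheat the cleared dope to thin it or release bubbles. It is metastable, and heat can undo the treatment.

**Limits.** This guidance rests on limited, mostly visual evidence. Minimum hold time, shelf life and the adequacy of milder cooling are unknown. For a new polymer grade, check sealed portions above and below ambient temperature, including one that is chilled and brought back.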